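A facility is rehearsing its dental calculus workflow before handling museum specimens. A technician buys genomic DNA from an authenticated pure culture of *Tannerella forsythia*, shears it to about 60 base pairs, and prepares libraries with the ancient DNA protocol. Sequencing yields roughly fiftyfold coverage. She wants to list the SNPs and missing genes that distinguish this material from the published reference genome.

Most people would map to the reference, and here that is right. Observed differences equal strain differences, plus technical errors, plus differences contributed by other species' reads. The last term matters in ancient calculus, where *Candidatus* Tannerella abscondita, lacking prtH and forsylisin, imitates an ancestral *T. forsythia*. There, assembly and average nucleotide identity must come first. This DNA comes from one authenticated culture, so that term is zero. Filtering errors therefore leaves strain differences. She should map, call quality-filtered SNPs, and read missing genes from coverage gaps in uniquely mappable regions.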